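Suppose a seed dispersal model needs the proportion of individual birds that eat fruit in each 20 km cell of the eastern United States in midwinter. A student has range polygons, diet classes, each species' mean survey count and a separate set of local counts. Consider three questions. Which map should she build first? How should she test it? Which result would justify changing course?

**Which map comes first?** She should divide the number of fruit-eating species overlapping each cell by the number of all species overlapping it. Weighting by mean counts sounds closer to a proportion of individuals, yet equal weights fit better for most midwinter trait means and proportions. Abundance rarely differs detectably by diet, so rough weights probably add more error than they remove.

**How should she test it?** At each held-out site, she should divide fruit-eating individuals by all individuals, using unrounded counts corrected for effort and, where possible, detection. She then regresses the equal-weight and count-weighted predictions on those values, using identical species sets. Both R² and slope matter. The ideal slope is one, but slopes average below half that, so maps understate contrasts between sites.

**What would justify changing course?** Some proportions do benefit from count-based weights, notably that of vertebrate eaters. She should try weights if they clearly win for fruit eaters, gather local counts if both maps fit badly, and otherwise keep equal weights.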